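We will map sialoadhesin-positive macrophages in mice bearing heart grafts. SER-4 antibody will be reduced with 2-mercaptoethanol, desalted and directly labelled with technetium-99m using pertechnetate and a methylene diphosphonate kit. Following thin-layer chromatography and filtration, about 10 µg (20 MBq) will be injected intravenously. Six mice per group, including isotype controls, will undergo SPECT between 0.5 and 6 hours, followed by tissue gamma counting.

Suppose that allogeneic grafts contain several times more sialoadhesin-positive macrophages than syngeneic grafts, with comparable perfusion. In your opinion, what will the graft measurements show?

I start with the chemistry, which was developed for intact IgG and needs reducible interchain disulfides in a protein that stays folded afterwards. SER-4 is an ordinary rat IgG, so I expect it to qualify. Could technetium come off in serum? Some can transfer to other thiols, but a large fraction would have to leave within six hours to erase the contrast, and thiol-bound technetium is usually stable enough over that period. Thyroid, stomach or excess renal activity would warn me.

Antibody imaging also tends to assume that tracer circulates long enough to enter the target. Here spleen, liver and marrow contain accessible sialoadhesin and will capture much of a 10 µg dose early. That will reduce graft uptake, but both graft groups face a similar sink, and I would expect enough early delivery for gamma counting.

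Finally, rejecting grafts are leaky, even with comparable perfusion. This helps SER-4 reach the macrophages but also admits irrelevant IgG. Because the isotype stays in blood much longer, its raw graft counts could match or exceed those of SER-4 without implying failed targeting.

I expect higher SER-4 uptake in allogeneic than in syngeneic grafts, though not necessarily in proportion to macrophage numbers. It should be clearest in tissue counts and at the later times, with spleen and liver dominating the scans. I would judge specificity using graft-to-blood ratios alongside injected dose per gram, comparing against the isotype in each graft type.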